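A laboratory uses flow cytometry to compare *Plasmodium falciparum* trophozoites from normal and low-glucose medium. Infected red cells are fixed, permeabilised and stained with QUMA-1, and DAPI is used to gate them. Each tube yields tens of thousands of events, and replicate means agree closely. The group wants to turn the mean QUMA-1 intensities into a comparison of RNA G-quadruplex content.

A cytometer sums light from the whole cell, so mean intensity is approximately

F = A + D + R + N,

where A is autofluorescence and the other terms represent dye bound to DNA, to RNA and nonspecifically. Reading F − A as RNA requires a negligible D. Despite QUMA-1's RNA selectivity in human cells, limited imaging evidence indicates that D is substantial in fixed parasites. Collecting more events cannot remove this overestimate.

Separating the terms requires removing each nucleic acid. Incubate stage-matched, permeabilised aliquots for one hour at 37°C in buffer, DNase (about 0.12 U/µl), RNases A and T1, or all the enzymes. Then add 1 µM QUMA-1 and DAPI, reserving an unstained aliquot. Successful DNA digestion destroys your DAPI gate, so identify infected cells independently, for example with a parasite protein antibody.

Subtraction cancels the untouched terms, giving

sensitive fraction = (F_buffer − F_digested)/(F_buffer − F_unstained).

This roughly estimates DNA's share for DNase and RNA's share for RNase. Signal above A after double digestion suggests N or incomplete digestion. Compare the media using only RNase-sensitive, DNase-resistant fluorescence, and call it candidate RNA quadruplex signal.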